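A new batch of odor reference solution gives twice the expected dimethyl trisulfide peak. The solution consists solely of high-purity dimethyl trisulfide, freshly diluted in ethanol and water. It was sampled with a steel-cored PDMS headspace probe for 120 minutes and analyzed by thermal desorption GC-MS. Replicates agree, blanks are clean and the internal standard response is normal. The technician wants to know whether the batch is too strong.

Treat the batch as too concentrated. Steel-cored probes may inflate trisulfide when methanethiol is present, possibly by oxidizing it, and a thin film paired with a glass-jacketed stir bar is then preferable. This solution contains no thiol to convert, so keep the probe and accept the usual reading. Review the dilution record, remake the batch and measure it again. Because reports on probe performance differ among labs, check yours with an independently prepared standard in the same solvent mixture, which should read at its nominal value.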